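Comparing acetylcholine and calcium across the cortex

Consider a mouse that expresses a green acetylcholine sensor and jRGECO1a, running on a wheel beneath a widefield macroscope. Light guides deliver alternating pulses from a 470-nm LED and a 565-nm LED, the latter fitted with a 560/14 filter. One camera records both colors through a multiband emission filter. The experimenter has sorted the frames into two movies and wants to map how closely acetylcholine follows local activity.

Begin by securing the red movie. Green indicators barely absorb at 565 nm, but a phosphor-converted LED also emits near 425 nm, where its bandpass filter may no longer block. This violet light excites the green sensor, and the multiband filter admits the resulting fluorescence. Red ΔF/F is diluted, and shared sensor and hemodynamic fluctuations can inflate the correlation.

Place a 450-nm longpass filter in the 565-nm excitation path. Because the size of the leak is not established, image a green-only specimen with and without it. If the 565-nm frames dim by more than ordinary transmission loss, repeat the affected recordings with the filter installed.

Then address the opposite direction, since blue light excites jRGECO1a directly. Image purified red protein and buffer at your experimental ratio of LED energies (power × exposure). The slope of blank-subtracted 470-nm against 565-nm intensity is C. Before computing ΔF/F, apply F470(corrected) = F470 − C × F565. This subtraction adds noise and ignores hemoglobin absorption, so omit it when the green signal dwarfs the contamination.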